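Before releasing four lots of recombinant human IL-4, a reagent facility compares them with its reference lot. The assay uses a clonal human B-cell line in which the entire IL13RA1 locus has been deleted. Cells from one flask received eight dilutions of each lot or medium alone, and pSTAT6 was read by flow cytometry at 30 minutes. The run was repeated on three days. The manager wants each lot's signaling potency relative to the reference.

**1. What is the standard approach, and when does it fail?**

The standard approach is to compare pSTAT6 dose-response curves, and its weakness is that early phosphorylation does not always predict later function. In particular, human donors carry varying amounts of a truncated IL-13Rα1 that allows STAT6 activation while restraining target gene induction. Donors are therefore better ranked by their gain in CD23 after a day, relative to cells cultured equally long without cytokine.

**2. Does that concern apply to these lots?**

It does not. With the whole IL13RA1 locus gone, the line can make neither the full-length chain nor the truncated one. IL-4 signals in these cells through IL-4Rα paired with the common gamma chain. All lots also meet the same clone, so there are no donor differences to distort their order. The facility can use pSTAT6 as its primary measure of signaling potency, with no need for an overnight CD23 assay.

**3. How should the potencies be calculated?**

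First, select viable single cells and record the median pSTAT6 intensity for each well. Subtract the value for that day's medium control.

Next, plot the corrected intensity against log IL-4 concentration and fit a four-parameter logistic model to every lot, including the reference. Verify that each curve spans baseline to saturation and that the slopes and plateaus are comparable. A lot with a differently shaped curve needs investigation, since one ratio would not describe it.

Then refit the acceptable curves with a shared slope and shared plateaus, and calculate within each run:

Relative potency = 100% × EC50 of the reference / EC50 of the test lot.

A lot needing twice the concentration for the same signal would thus have 50% potency. Finally, take the geometric mean over the three days, calculate a confidence interval on the log scale, and judge each lot against the facility's preset release limits.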